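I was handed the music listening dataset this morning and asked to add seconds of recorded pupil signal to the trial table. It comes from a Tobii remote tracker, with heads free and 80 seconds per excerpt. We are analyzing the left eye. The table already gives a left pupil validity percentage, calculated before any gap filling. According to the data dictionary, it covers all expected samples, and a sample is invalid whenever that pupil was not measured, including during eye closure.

My instinct is to multiply the percentage by the excerpt length, which is sound provided that missing pupil samples really lower the percentage.

I would hesitate if this were an SMI tracking ratio from BeGaze. There, time labeled as a blink is not treated as lost, and the label can apparently stretch over a dropout of any length. An excerpt could read 98% with more than a third of one eye's trace absent. I would then need to count that eye's valid samples and look at its longest blinks.

Here the dictionary answers the question. Every sample without a pupil measurement is invalid, whether the lid closed or the tracker lost the eye. The figure also belongs to the eye we are analyzing and precedes gap filling. A ten-second gap costs the full ten seconds, whatever caused it.

So I will calculate the new column as percentage divided by 100, times 80. An excerpt at 90% gets 72 seconds. I will label it as measured left pupil time before cleaning and send the table back.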